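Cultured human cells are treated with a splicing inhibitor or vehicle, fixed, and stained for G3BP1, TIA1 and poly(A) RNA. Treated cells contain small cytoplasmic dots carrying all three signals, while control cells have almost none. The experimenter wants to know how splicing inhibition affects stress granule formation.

**Why must you challenge both groups with arsenite?** Unstressed controls have no granules to lose. Compare each group with and without 0.25 mM arsenite for the final 30 minutes.

**What should you expect?** Splicing inhibition suppresses canonical granules, so sufficiently pretreated cells should form far fewer.

**Are the original dots stress granules?** Those three markers cannot tell you. Stain for eIF3b, eIF4B and RPS6, and test cycloheximide and ISRIB, alongside arsenite controls. Madrasin's dots lack these proteins and resist both drugs. Call such dots "stress-like granules".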